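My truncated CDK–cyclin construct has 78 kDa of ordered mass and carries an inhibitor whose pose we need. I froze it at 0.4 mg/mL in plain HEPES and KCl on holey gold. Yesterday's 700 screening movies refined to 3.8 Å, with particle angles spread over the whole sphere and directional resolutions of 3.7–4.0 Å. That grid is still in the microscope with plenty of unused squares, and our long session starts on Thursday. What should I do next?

Collecting from plain-buffer grids is the standard route, and it fails when small CDK–cyclins mostly face one way and smear the map. That calls for refreezing with about 200 µM lysine-rich additive peptide. Your angles, however, cover the sphere, and resolution barely varies with direction, so there is no bias to correct.

Go ahead on Thursday with the same grid, untilted. Use 300 kV, pixels near 0.5 Å, 70 electrons/Å² and 0.8–1.8 µm underfocus. Gather as many movies as the session allows, then refine and fit the inhibitor as usual.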